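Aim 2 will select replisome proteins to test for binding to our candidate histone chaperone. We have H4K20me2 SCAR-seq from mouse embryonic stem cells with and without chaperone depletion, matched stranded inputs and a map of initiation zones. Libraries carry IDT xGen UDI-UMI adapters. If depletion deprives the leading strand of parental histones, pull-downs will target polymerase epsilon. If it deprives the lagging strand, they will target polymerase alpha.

Target selection depends on the sign of the partition score. We will calculate **(R − F)/(R + F)** from forward (F) and reverse (R) read 1 signal, after verifying that no upstream step swaps strands. Our adapters are reported to read out the nascent strand's complement, so the conventional (F − R)/(F + R) would nominate the wrong polymerase.

That report lacks a direct adapter comparison. We will therefore take MCM2-2A cells through the same workflow and require leading-strand H4K20me2 enrichment, meaning positive scores to the right of initiation zones, before starting pull-downs.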